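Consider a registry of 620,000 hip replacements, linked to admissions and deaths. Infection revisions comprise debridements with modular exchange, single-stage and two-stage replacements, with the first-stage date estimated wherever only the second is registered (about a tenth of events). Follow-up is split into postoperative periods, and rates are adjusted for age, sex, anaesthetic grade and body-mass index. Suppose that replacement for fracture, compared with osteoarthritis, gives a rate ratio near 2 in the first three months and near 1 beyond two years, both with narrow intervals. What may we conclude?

If this pattern proved wrong despite the adjustment, I would look first at the estimated first-stage dates, because narrow intervals cannot reveal events assigned to the wrong period. Fracture patients might have more unregistered first stages, or different gaps between stages. But only a tenth of events are affected, and errors of weeks or months mostly move them between neighbouring periods. To create a doubling, those events would have to crowd into the first three months very selectively, a period in which directly dated debridements are common. That is unlikely, and the late estimate would barely move.

The other unseen step is the decision to operate. Frail fracture patients may receive suppressive antibiotics or die without revision. That would tend to understate their infection rate, so it would not explain the early excess, though it could hide a modest late one. Death linkage already keeps their follow-up time correct.

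You can conclude that replacement for fracture is associated with about twice the adjusted rate of revision for infection in the first three months, with little or no excess among those alive and unrevised beyond two years. This supports focusing prevention and surveillance around surgery, without establishing that the fracture itself is the cause.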